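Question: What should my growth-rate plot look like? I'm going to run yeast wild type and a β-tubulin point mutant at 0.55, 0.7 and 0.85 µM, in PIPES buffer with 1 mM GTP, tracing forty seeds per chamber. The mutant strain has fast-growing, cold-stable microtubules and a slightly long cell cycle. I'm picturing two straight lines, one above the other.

Best answer: That picture assumes that both samples can be measured over the same stretch of the x-axis. Assays of growth on a template stop working once the building blocks begin joining up in solution, and more cohesive blocks get there sooner. Your strain's fast, cold-stable microtubules are a warning that all three mutant points could lie past that limit. You might end up with one line and the false impression that the other protein is useless.

The cell phenotype can't settle it, but be ready for lines that sit side by side, with the mutant measurable only to the left of where wild type starts growing. Extend the pure-mutant series down to about 0.1 µM and measure several points wherever it works. With no overlap, compare slopes: 12 µm/h/µM against 6, for example, would mean twice the apparent on-rate. Don't choose loadings from the intercepts, which can fall far below anything usable.

If there's still no line, plot a half-mutant, half-wild-type mixture against wild type at your three totals. Add wild type alone at 0.425 µM, which should fail to grow if the mutant is needed. Experience with blending is too slim to predict your slope, and that line would describe only the mixture.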